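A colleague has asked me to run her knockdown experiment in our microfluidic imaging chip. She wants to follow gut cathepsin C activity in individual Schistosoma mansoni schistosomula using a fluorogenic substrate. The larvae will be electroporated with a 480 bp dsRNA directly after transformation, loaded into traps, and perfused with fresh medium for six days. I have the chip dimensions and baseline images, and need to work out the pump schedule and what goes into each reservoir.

Perfusion with fresh medium amounts to an immediate wash, even though nobody has written down a washing step. That matters because newly transformed larvae get most of their long dsRNA from the surrounding fluid, presumably by mouth. With only the pulse, her gut transcript would probably drop by 0–15%. A tegument target might manage 50%, whereas sustained exposure should push either past 75%.

So the dsRNA belongs in the reservoir. I'll omit electroporation and supply 30 µg/ml in Basch Medium 169 with 5% serum from loading through day 6. Recirculating a small volume will keep that affordable, and the irrelevant-dsRNA control will get a separate loop. Tracking more worms would do nothing to repair poor delivery.

Reports from different groups conflict, and I can't assume a chip behaves like a well. Before the long imaging run, I'll compare the supplemented loop, her original scheme and a static soak, each against its own control. I'll use qPCR primers outside the dsRNA fragment, and run some reservoir medium on a gel to see whether the dsRNA survives the tubing.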